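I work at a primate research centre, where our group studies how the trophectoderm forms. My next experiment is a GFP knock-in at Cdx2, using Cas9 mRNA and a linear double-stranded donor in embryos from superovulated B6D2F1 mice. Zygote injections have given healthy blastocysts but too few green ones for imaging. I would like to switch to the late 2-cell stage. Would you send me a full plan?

Go ahead with the switch. Delaying injection is a problem in cynomolgus embryos, where knock-in is highest in zygotes and declines with cleavage. Your embryos come from mice, so the usual late 2-cell approach applies and should give around double the rate.

1. Record the time of hCG, mate the females and collect embryos as you normally do. Schedule injection for 45–48 hours after hCG.
2. Prepare a mix with final concentrations of 100 ng/µl Cas9 mRNA, 50 ng/µl Cdx2 sgRNA and 100 ng/µl donor. Each homology arm should be about 800 bases long.
3. Include CasRx mRNA at 100 ng/µl and three or four guides against Polq transcripts at 50 ng/µl each. This briefly suppresses microhomology-mediated end joining, which competes with the repair you want. It often about doubles the yield, though some loci gain little.
4. Make a matching mix with control guides in place of the Polq guides, and divide every collection between the two mixes.
5. Inject both blastomeres, write down how many embryos you injected, and culture the groups under identical conditions.
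6. Set aside a few embryos from each group for quantitative RT-PCR to confirm that Polq has fallen.
7. Score the rest for GFP in trophectoderm nuclei. Report positive blastocysts per injected embryo left in culture, including those that died or arrested, so that toxicity counts against a treatment.
8. Amplify and sequence both junctions from positive embryos, since fluorescence alone does not prove correct insertion.
9. Complete at least three rounds, comparing the groups within each collection.

Keep to CasRx against Polq alone. An siRNA may leave the transcript unchanged, targeting Ku70 or Rad52 is unreliable, and suppressing all three genes harms development. Little is known about the genomic safety of the knockdown, so check for unintended changes if you later establish a line.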